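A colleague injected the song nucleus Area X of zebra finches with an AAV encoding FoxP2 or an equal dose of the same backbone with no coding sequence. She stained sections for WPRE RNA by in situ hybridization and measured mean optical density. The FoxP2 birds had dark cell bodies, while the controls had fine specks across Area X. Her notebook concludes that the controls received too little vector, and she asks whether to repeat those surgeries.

This staining does not justify repeating them. A transcript with no open reading frame tends to give weak specks even when well delivered, probably through nuclear retention or faster decay, whereas coding RNA fills cells. She should outline the territory containing labeled cells across serial sections, including speckled cells, and divide its area inside Area X by the total area of Area X. Similar coverage supports comparable injections. The expectation rests on limited rat evidence, so to claim equal delivery in finches she should measure tissue vector DNA before any cell loss.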